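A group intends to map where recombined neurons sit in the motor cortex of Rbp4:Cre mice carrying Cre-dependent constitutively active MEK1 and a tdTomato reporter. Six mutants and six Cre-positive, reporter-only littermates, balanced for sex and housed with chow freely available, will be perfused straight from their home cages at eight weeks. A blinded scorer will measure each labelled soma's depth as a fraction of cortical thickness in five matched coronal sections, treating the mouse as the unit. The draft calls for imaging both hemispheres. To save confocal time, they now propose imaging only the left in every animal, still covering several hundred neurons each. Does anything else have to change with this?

Dropping the right hemisphere roughly halves the neurons measured per mouse, but the comparison still rests on six animals against six. With several hundred somata spread over five sections, each mouse's depth distribution should be well estimated, and the uncertainty in its mean will probably be small beside differences between animals. Doubling the cells would do little about those differences. A very rare ectopic population would be easier to catch with more tissue, but the aim here is to map where the labelled population sits.

Could the left side be unrepresentative? Recombination comes from an inherited Cre driver, so there is no injected side, and I see no reason for active MEK1 to displace layer 5 neurons in only one hemisphere. The mice come straight from their home cages, without a unilateral lesion or reach training that would make one motor cortex special. Individual paw preferences might accompany slight asymmetries, but laminar position is largely settled early in development, and such variation is unlikely to track genotype. Any consistent difference between left and right is held constant by using the same side in everyone.

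I also wonder whether losing the second side makes the measurement more vulnerable to sectioning. Averaging hemispheres can soften the effect of a slightly oblique cut. However, the sections are matched, and expressing depth as a fraction of cortical thickness absorbs most of that distortion, along with uniform shrinkage. What remains should be modest noise in both groups. Even an accidentally flipped section would only substitute the equivalent region from a hemisphere with the same genotype.

Finally, imaging less tissue could invite selection of attractive fields, except that specifying the left in advance removes any choice of side, and the scorer remains blinded. The analysis already treats the mouse as the unit, so no degrees of freedom disappear and the statistical comparison stays the same.

Nothing else has to change. They can image the left hemisphere in all twelve mice and keep the confocal time they save.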